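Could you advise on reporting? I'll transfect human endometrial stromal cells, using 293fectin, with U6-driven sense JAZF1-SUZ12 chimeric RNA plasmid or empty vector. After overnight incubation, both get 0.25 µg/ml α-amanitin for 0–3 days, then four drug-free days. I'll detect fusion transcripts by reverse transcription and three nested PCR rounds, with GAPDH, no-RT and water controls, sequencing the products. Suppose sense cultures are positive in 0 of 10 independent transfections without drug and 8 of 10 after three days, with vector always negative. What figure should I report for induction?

Report that fusion transcripts were detected in 8 of 10 independent sense transfections (80%, exact 95% confidence interval about 44–97%) after three days of α-amanitin and four days of recovery, compared with 0 of 10 without drug (interval about 0–31%). A two-sided Fisher's exact test gives p of about 0.0007. Give the negative vector counts alongside.

The transfection is the right unit because three rounds of nested PCR give an essentially yes-or-no result for each culture. The 80% is thus the proportion of cultures with detectable fusion transcript. It doesn't estimate the proportion of cells carrying one, and a fold induction can't be calculated from a baseline of zero.

Three days of RNA polymerase II inhibition does stress cells, so one could wonder whether toxicity alone generates the fusion. If it did, the vector cultures should also turn positive, since they receive the same transfection reagent, drug exposure and recovery. They never do, so drug stress alone doesn't explain the result. The untreated sense cultures likewise show that the plasmid alone isn't enough to give a signal, while the no-RT and water controls cover DNA carryover and reagent contamination, and sequencing confirms the junction.

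You can describe this as induction of detectable JAZF1-SUZ12 fusion transcript in 80% of transfections, requiring both the sense construct and α-amanitin under these conditions.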